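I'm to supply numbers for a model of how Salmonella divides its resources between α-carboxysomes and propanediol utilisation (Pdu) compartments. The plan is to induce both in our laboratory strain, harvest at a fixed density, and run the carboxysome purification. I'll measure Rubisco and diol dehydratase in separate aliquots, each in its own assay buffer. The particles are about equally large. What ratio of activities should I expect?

The obvious worry is that one assay's reagents will disturb the other, but they never share a tube.

What bothers me more is treating a ratio after fractionation as the ratio before it. That works only if both components come through equally well. Otherwise the number tilts towards whichever the procedure retains. Cells fed fluorescent sulfatide, a lipid, release most of its breakdown products into the medium, so keeping only the cells gives too little product relative to starting lipid.

Here I keep only a sucrose-gradient band. The analogy can't tell me which enzyme will suffer, but for this pair in Salmonella the answer is known, though the reason isn't. I should expect Rubisco and no detectable dehydratase activity. The modellers would conclude that the cells invest almost nothing in working Pdu compartments.

Equal size won't bring both populations through one purification, so I'll divide the culture before lysis. Half goes through the carboxysome protocol as written. Half goes through the Pdu protocol as written, with B-PER II and lysozyme for 50 minutes, clarification at 12,000 × g, and pelleting at 20,000 × g. I'll measure both enzymes in both products and report each preparation separately, with lysate activities alongside, since the two recoveries needn't be equal.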